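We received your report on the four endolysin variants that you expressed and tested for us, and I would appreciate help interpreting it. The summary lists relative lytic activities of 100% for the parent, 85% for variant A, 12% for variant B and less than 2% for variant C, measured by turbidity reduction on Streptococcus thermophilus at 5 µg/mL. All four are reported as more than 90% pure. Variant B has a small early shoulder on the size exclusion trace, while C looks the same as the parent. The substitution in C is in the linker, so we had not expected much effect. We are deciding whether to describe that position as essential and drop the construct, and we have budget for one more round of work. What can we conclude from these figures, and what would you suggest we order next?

I would keep C and hold off calling the position essential. The figures show that this preparation has very little lytic activity under one condition. A linker substitution can do that by altering domain positioning or flexibility, but one substitution cannot show that the original residue is required. Purity and a normal size exclusion trace also do not establish correct identity or an intact active site.

Variant A is similar to the parent, since 85% may be within assay variation. B is substantially impaired, and its early shoulder suggests some aggregation. A small shoulder cannot itself account for an 88% loss, although it may signal a wider folding problem. These percentages are also only proportional to activity if 5 µg/mL lies within the assay's linear range. Read time matters too, because a slowed endolysin can lag for an hour or more and then lyse well. A run timed to suit the parent could understate both B and C, so ask us for the raw curves.

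For the remaining round, I would order the following, in priority order:

1. Confirm C by sequencing the whole insert and measuring the intact mass of the existing protein. This catches a second mutation, clipping or a sample mix-up, and should come before the rest.
2. Make fresh C alongside the parent, and test both in triplicate from about 0.1 to 50 µg/mL. Specify a read of at least three hours with enzyme-free controls, and lag and maximal rate reported separately. Include the original C and retained A and B. Recovery in the new batch alone would point to a preparation problem, while lysis only late or at high doses would show that C is weakened but active.
3. Add two substitutions at that position, one conservative and one alanine (or serine if it is already alanine). If either works, the original residue is not essential. If both fail despite folding normally, you have good evidence that it matters.
4. If funds remain, add thermal melts and a cell binding assay to help separate instability from lost binding or catalysis.

If you need only a working enzyme, proceed with A or the parent and drop C if the fresh batch also fails. For now, you can write that "the substitution reduced lytic activity to below 2% of the parent at 5 µg/mL", stating the read time.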